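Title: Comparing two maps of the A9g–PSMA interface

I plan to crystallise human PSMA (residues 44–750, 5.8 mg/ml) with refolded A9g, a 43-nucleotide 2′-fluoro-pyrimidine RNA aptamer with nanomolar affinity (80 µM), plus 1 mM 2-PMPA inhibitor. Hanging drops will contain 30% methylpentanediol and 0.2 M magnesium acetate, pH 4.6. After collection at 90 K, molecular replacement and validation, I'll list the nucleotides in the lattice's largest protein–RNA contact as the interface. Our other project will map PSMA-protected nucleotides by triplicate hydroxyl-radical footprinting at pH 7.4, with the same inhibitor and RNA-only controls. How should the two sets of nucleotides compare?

I'll first check whether the complex should be there at all. At roughly 80–100 kDa per glycosylated subunit, 5.8 mg/ml PSMA is about 60–70 µM, so 80 µM RNA is enough for one aptamer per subunit. Both are around a thousand times or more above a nanomolar dissociation constant. Even if pH 4.6 and methylpentanediol weakened binding a hundredfold, most sites would stay occupied, so the crystal should grow from preformed complex.

Could I then pick a packing contact by mistake? A nanomolar aptamer typically buries something like 1,000 Å² of protein surface, whereas individual packing contacts usually cover a few hundred, both rough figures. To mislead me, an incidental contact would have to exceed the selected binding surface. That can happen, but it is unlikely here, particularly as RNA often packs through end stacking, which wouldn't enter my protein–RNA ranking. Seeing the same pose on both PSMA subunits would add confidence.

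I also need to consider what each map measures. Hydroxyl radicals report backbone sugar accessibility, while the crystal list includes contacts through bases. A nucleotide touching PSMA only with its base may show little protection, and one that becomes buried as the RNA tightens may be protected without touching protein. The RNA-only controls account for intrinsic reactivity, including that of the 2′-fluoro positions.

I therefore expect the two sets to overlap substantially and identify the same binding face of A9g. Agreement should be best where the backbone lies against PSMA, with differences of a nucleotide or two at the edges and at base-only contacts.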